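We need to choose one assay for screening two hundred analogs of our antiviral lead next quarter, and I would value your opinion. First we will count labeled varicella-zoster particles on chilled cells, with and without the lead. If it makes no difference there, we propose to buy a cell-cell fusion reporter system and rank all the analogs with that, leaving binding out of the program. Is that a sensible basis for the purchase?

Hold the order, because a fusion screen could overlook part of your lead's activity. For cytomegalovirus, PDGFR-alpha-Fc halves fibroblast particle retention at 37°C despite apparently normal cold binding, an observation that is tentative and unmatched. Test your lead with one stock and dose, counting particles after 20 and 90 minutes on ice and after 20 warm minutes, with and without a 100-minute chase. Label capsid and envelope separately to score penetration. If any count falls, screen with an assay that also captures binding and retention. If only penetration falls, go ahead with evaluating the fusion reporter.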